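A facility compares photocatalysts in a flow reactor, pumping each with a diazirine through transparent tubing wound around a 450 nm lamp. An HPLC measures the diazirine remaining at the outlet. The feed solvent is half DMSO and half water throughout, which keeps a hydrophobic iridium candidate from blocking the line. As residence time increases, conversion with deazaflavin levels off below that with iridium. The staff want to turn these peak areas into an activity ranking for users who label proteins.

Begin with what a peak area measures. Let R be the diazirine area divided by that of a standard added after irradiation, and let R₀ be the ratio with the lamp off. Percentage conversion is then 100 × (1 − R/R₀).

In a simple model, diazirine D disappears at the rate kCD, where C is the concentration of intact catalyst. If the catalyst decays as C = C₀ exp(−bt), integration gives

−ln(R/R₀) = (kC₀/b) × [1 − exp(−bt)].

At long times this approaches kC₀/b. A low plateau can therefore mean either weak activation, a small k, or rapid catalyst loss, a large b.

Illuminated deazaflavin converts DMSO to dimethyl sulfone, which accelerates its decomposition in a coil just as in a vial. The shared feed thus raises its b and understates what it can do in buffer. The penalty is too poorly characterised to correct by calculation, so the measurement must change.

1. Remove the bulk DMSO. For each millilitre of feed, combine 980 µL of PBS at pH 7.4 with 10 µL of 10 mM diazirine and 10 µL of 1 mM deazaflavin, both in DMSO. The resulting 2% is tolerated.
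2. Sparge with argon for 10 minutes and keep air out, since oxygen competes for the triplet state.
3. Use residence times of 1, 2, 5 and 15 minutes, going shorter if conversion is already complete. Collect a lamp-off sample, add the standard to every sample and calculate conversion.
4. Run the hydrophobic iridium in its original solvent with other settings unchanged. For a comparison in a single medium, use a water-soluble analogue in PBS.
5. If conversion still stalls, compare inlet and outlet absorption spectra, and look for dimethyl sulfone near 3.1 ppm by ¹H NMR.
6. Give the buffer results most weight, and confirm by labelling protein in aerated buffer, since equal conversion need not mean equal labelling. For intracellular users, also test toxicity and tolerance of 10 mM glutathione.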